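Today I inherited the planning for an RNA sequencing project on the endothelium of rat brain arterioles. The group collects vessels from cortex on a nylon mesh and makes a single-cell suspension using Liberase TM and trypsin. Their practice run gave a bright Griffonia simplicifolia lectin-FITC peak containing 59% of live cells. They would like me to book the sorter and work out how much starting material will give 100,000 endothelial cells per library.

Before doing any arithmetic, I need to know what is in that peak. The lectin's endothelial reputation comes from tissues such as mouse brain. In rat arterioles digested our way, it appears to stain vascular smooth muscle and pass over CD31-positive endothelium. Sorting the bright cells would probably buy us smooth muscle transcriptomes. The evidence is limited and other labs' experience is mixed, so a pilot comes first.

1. I will remove meninges and myelin, pass gently digested cortex through a 10 µm mesh, and dissociate the retained arterioles apart from the filtrate, which carries capillary pericytes and parenchymal cells.
2. I will stain an aliquot with lectin-FITC, anti-CD31-PE and a viability dye. I expect two single-positive populations. If many cells carry both labels, lectin alone cannot identify muscle in our hands.
3. Anti-CD11b goes on its own fluorophore, so that microglia and perivascular macrophages stay out of the endothelial gate.
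4. I will count endothelium as CD31-positive, CD11b-negative cells. The smooth muscle percentage is 100 times the lectin-positive, CD31-negative, CD11b-negative count divided by all live singlets.
5. To identify the bright peak, I will label a spare aliquot with PE antibodies to both CD31 and CD11b, deplete with anti-PE beads, and capture the lectin-stained cells with anti-FITC beads.
6. Quantitative RT-PCR against whole cortex and the PE-positive fraction should show those cells enriched for Acta2 and Myh11 and depleted of endothelial, myeloid, glial and neuronal markers.

The libraries will come from the CD31 gate. Required input is 100,000 divided by the product of the measured endothelial fraction and our sort recovery. For now, I will budget at least twice the material that 59% would suggest and record the peak as presumptive vascular smooth muscle. Any change of lectin, enzymes or disease model will mean repeating the co-stain.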